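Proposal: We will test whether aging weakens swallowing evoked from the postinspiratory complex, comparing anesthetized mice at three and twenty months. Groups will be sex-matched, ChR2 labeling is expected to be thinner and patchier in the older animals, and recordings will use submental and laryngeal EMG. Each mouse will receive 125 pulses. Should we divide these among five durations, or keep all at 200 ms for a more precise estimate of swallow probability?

Review: The groups may differ in how much of a pattern-forming circuit the stimulus can reach. It is natural to assume that an all-or-none act just becomes rarer as access shrinks. Yet a partly recruited circuit can still move the usual muscles while failing to coordinate them.

Your older mice are the ones at risk. Their uncoordinated bursts could be counted as swallows and conceal a decline, or be described as an age-related timing disorder when the real difference is expression.

Sparse, uneven ChR2 in this region need not silence the submental muscles. On present, limited evidence, both groups can fire with the laryngeal peak first, in bursts that are bounded by the pulse and scale with it. Incomplete engagement of the swallow generator is a possible explanation. A single long pulse would show peak order but could not reveal the scaling.

Take the first design, with 25 pulses each at 40, 80, 120, 160 and 200 ms, spread across the breathing cycle. Establish normal order with water in every mouse. Require swallows to peak submentally first, outlast short pulses and keep a nearly constant duration. Put the reversed responses in their own category, distinct from laryngeal activation. Finally, count labeled cells on each side blind to the recordings, and compare ages at similar coverage, reporting atypical animals separately.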